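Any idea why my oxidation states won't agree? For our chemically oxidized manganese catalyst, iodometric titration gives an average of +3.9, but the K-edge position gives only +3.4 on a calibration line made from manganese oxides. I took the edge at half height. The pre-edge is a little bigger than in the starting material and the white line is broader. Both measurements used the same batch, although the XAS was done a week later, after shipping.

I'd suspect the half-height calibration first. Your broader white line and larger pre-edge suggest changed coordination, which can shift the apparent edge by the 1 to 2 eV involved. Reanalyze the sample and standards with identical normalization and an integral edge energy, ideally including a disordered Mn(IV) reference such as δ-MnO2.

Real reduction comes next. Compare first and last scans, and use fresh spots, less flux and cooling if the edge drifts downward. Then retitrate the shipped material, since a result near +3.4 would indicate aging and call for fresh samples shipped cold.

Leftover oxidant can also inflate iodometry. Test the final washings with starch and acidified iodide, run a blank, and measure total Mn independently. If disagreement persists, Kβ emission is less sensitive to geometry.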